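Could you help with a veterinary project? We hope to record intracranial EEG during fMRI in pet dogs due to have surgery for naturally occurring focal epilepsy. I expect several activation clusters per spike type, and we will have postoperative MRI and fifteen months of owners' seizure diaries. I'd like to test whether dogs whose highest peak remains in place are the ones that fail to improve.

Record what happens to the lesser clusters too. In adult humans, a confident map's spared peak signals poor outcome when every significant cluster remains, yet removing a weaker one often goes with success. That knowledge is retrospective, comes from 3 T and varies among labs, so treat it as something to check in dogs.

Threshold positive responses at z > 3.1 and cluster P < 0.01. As a starting screen, borrow the human rule, 0.0813·z1 + 0.6135·(z1 − z2) > 1, where z1 and z2 are the two leading clusters' peaks.

Overlay the cavity and define a good diary outcome in advance. Use Fisher's exact test to compare only maps with the highest peak excised against maps with no cluster excised. Show maps with only a weaker cluster removed, and those with the main cluster clipped but its peak left, as two indeterminate groups.

Finally, tabulate outcomes for "weaker cluster removed" and "none removed", counting each dog once and noting cavity size. Give owners no map-based prognosis until the distinction holds up in your animals.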